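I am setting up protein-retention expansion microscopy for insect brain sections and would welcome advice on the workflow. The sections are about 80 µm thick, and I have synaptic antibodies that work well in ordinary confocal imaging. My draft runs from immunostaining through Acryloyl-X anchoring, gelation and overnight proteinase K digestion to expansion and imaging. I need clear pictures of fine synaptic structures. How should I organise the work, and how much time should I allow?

Your draft needs a second round of antibodies after digestion, which adds four days or more. With only one round, dye is lost during processing and the remainder is spread through some 36 times the volume at a typical expansion. Although proteinase K cuts epitopes, restaining can improve signal considerably. Surviving epitopes may be easier to reach, or retained primary fragments may capture new secondary.

Stain as usual, including nuclei, and save an unexpanded section for scale. Anchor overnight in 0.1 mg/ml Acryloyl-X, polymerize for 2–2.5 hours at 37 °C, and digest overnight at room temperature with 8 U/ml enzyme.

Next, clear the protease with PBS and reapply your primary for the same time and at the same concentration as before. Wash, incubate for two days at 4 °C in secondary diluted 1:250 in PBS with 1% goat serum, and wash again. Finish with six changes of water, 15 minutes each.

The evidence is only qualitative, so try each antibody with and without the repeat, including a no-primary control. Drop the repeat if it merely raises background or the signal is already adequate.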